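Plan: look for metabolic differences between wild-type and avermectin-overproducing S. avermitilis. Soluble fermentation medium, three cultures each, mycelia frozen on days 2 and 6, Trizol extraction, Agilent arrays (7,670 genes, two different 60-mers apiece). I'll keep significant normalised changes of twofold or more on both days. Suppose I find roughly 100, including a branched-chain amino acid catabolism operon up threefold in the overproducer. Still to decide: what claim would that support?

Your spots respond to labelled nucleic acid binding a probe, so after normalisation they report a transcript's relative abundance. In a GC-rich genome with many related dehydrogenase genes, cross-hybridisation or labelling bias could contribute. But if the operon were unchanged, you would expect ratios near one, perhaps with an odd discordant probe. Sequence-dependent biases largely cancel between closely related strains, and an artefact would have to shift both probes for several adjacent genes threefold on both days. Normalisation is also unlikely to do that selectively, with only about 1.3% of genes passing your filter.

A real signal could also arise because the strains reach different growth stages on the same day. Persistence from day 2 to day 6 makes a simple timing offset unlikely, although your filter will miss changes confined to the production phase.

You could therefore claim that the overproducer differs persistently in about 100 transcripts in this medium, including threefold higher expression of a branched-chain amino acid catabolism operon. Because valine and isoleucine breakdown supplies avermectin's isobutyryl-CoA and 2-methylbutyryl-CoA starter units, increased precursor supply is a sensible hypothesis to attach to that association. Claiming greater flux would take isotope tracing, and claiming that the operon contributes to overproduction would take altering its expression and measuring the titre.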